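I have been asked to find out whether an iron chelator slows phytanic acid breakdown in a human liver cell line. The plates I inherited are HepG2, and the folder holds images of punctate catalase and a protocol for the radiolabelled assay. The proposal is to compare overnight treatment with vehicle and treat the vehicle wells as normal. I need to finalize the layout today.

Can the vehicle wells serve as normal? That would fail in the IHH hepatocyte line, where missing PEX7 strands phytanoyl-CoA hydroxylase in the cytosol and leaves little α-oxidation to inhibit, however good catalase looks. My plates are HepG2, which imports this enzyme and suits the assay, so the proposal stands.

I will run chelator and vehicle side by side with cell-free blanks, express rates as pmol per hour per mg protein, and repeat on separate days. If viability holds, I will read a reproducible drop as an effect of treatment.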